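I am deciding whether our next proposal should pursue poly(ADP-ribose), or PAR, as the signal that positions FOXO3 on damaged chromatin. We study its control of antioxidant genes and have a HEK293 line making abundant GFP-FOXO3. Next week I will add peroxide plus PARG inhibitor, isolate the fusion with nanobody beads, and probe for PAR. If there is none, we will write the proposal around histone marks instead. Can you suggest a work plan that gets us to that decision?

Begin by finding out whether your line still makes PAR. Raising the level of an antioxidant regulator may blunt the damage that triggers its synthesis, leaving nothing to co-precipitate however well you block PARG. You could then abandon a correct hypothesis. This suppression is established for CHD6, and whether your FOXO3 line shares it has to be tested.

Give your line and a GFP-only line 5 µM PARG inhibitor for one hour, with or without 1 mM peroxide, and blot whole lysates for PAR. Comparable induction means your experiment is reasonable. If your line barely responds, use externally supplied PAR as bait.

For that, grow separate, unstressed cultures expressing GFP-FOXO3, GFP, and GFP-CHD4 as a known binder. Extract them in cold buffer containing 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40, 1 mM DTT, and inhibitors of proteases, PARP and PARG. Sonicate briefly and spin out the debris.

Meanwhile, incubate streptavidin-agarose for 30 minutes at 4°C with 50 µL of 10 µM biotin-PAR in PBS, preparing matching beads with free biotin. If you have another biotinylated FOXO3 ligand, make positive control beads too. Block with 80 µM biotin for 15 minutes and rinse twice.

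Combine 2 mg of each extract with 5 µL of packed beads and rotate at 4°C for two hours. After up to five washes in extraction buffer, elute with hot SDS sample buffer. Run the inputs beside all eluates and detect GFP.

Pursue PAR if FOXO3 and CHD4 are retained by the polymer but not by biotin, with GFP absent from both. If CHD4 is missing, repair the assay before deciding anything. Support a positive with laser micro-irradiation, looking for recruitment that vanishes under PARP inhibition and lingers under PARG inhibition. Budget for purified FOXO3 as well, since capture from lysate cannot exclude an intermediary protein.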